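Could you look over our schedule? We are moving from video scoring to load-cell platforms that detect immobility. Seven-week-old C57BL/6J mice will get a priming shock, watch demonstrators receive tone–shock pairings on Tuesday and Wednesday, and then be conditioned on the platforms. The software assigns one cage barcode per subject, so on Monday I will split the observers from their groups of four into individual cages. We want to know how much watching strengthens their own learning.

An observer's freezing depends partly on how it has just been housed. In C57BL/6J mice, living alone from only 24 hours before observation can weaken later fear acquisition, whichever instrument records it. Monday's split could therefore shrink your effect and make the platforms look insensitive.

1. Keep the established groups, moving each intact into a clean cage on Monday.
2. Mark tails and put each subject's barcode on a card.
3. Keep waiting mice out of earshot, and reunite cagemates after Tuesday's session.
4. After Wednesday's viewing, hold each mouse alone for about 15 minutes, then deliver five tones and five pairings.
5. Express immobility as a percentage of tone time, excluding the shock. Average trials 1–6 for socially acquired fear and 7–10 for direct learning.
6. Compare with equally housed and primed mice that watched tone-only or unpaired sessions, and verify the platform threshold against video.

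The evidence on housing is thin. To check it on your platforms, run grouped and isolated mice under each viewing condition and test the interaction.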